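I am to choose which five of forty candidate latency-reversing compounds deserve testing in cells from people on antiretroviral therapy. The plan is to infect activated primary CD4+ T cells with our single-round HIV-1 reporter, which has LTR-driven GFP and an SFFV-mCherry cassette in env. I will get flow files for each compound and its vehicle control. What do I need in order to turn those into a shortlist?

The SFFV cassette is in env, inside the intron separating the tat/rev coding exons. That placement can deplete both proteins. Too little Tat holds cells silent, and too little Rev limits output once they are stimulated. If I simply rank by GFP gain, I could throw away a useful compound because the reporter can barely answer it.

Not every lab gets the same result, so I need a measurement on our plasmid before spending donor cells. I'll transfect it alongside its unmodified parent, run RT-qPCR for spliced tat and rev, both combined and individually, and normalize to gag. Adding Tat would be no shortcut, since that boosts activity with downstream cassettes too.

Dose is easy for the screen, because I can split each donor's infected culture across compounds and vehicle. Any comparison between reporter versions will need matched total infection, as more inoculum can mean less latency.

If our RNA levels resemble the parent's, I'll screen with what we have. If they are far lower, I'll move the cassette past the second coding exons, confirm that the RNA recovers, and rank the compounds with that version.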